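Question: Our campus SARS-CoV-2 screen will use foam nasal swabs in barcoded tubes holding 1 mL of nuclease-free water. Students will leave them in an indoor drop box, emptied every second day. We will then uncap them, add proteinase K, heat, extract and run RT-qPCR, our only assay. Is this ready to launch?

Best answer: Consider the drop box, where raw specimens sit with their own enzymes. Digestion doesn't wait for your protocol to start. Thawed brain in a warm metal stain loses visible neurons this way, probably decaying before the stain penetrates. In your tubes, nasal RNases probably get a similar head start, so a weak positive might be called negative. How often is unknown.

Make one change before launch, and put the proteinase K in when you fill the tubes, at 0.4 mg/mL. It stays active in plain water at room temperature, so allow each batch two weeks. Limited evidence supports three days between swabbing and processing. You can also heat without uncapping, at 37°C and then 75°C for 30 minutes each. Validate that inactivation before relaxing containment.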